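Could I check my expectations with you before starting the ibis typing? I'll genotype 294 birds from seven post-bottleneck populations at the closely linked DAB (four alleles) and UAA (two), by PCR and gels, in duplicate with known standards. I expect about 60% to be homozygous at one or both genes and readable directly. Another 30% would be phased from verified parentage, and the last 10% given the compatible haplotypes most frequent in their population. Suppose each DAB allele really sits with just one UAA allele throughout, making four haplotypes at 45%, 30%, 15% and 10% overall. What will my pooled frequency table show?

Let's imagine that the duplicates agree and the standards type correctly, yet our table is wrong. Those controls check allele calls, so the step they cannot see is phasing, especially the 10% assigned by frequency. Could we be manufacturing the association by favouring common haplotypes?

We can draw a double heterozygote with DAB alleles 1 and 2 and UAA alleles a and b. It is either 1a with 2b, or 1b with 2a. If each DAB allele has only one partner, one solution contains two real haplotypes and the other contains two that exist nowhere. Our directly readable birds, about 176 of them, will show only the real pairings, and verified parentage will agree. The frequency rule therefore picks correctly. It could conceal rare recombinants if there were any, but under our supposition there are none.

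What if a small, drifted population has an allele seen only in unresolved birds? Its partner haplotype will usually settle the phase, and the other populations provide a check, since even the rarest haplotype has about 59 copies overall. At worst we would have a few local ties, easily resolved from the pooled data.

We could also miss an allele through a primer mismatch that the standards don't share. That would need to be fairly common to shift the table by several points, and it would tend to expose itself as parentage conflicts or unexpected pairings. With so few known alleles, nothing here makes it likely.

So we should see four haplotypes at about 45%, 30%, 15% and 10%, or roughly 265, 176, 88 and 59 of our 588 chromosomes, with the other four possible combinations absent. The frequencies will equal the DAB allele frequencies. Individual populations may differ considerably, and sampling may move the pooled figures by a few points, but the phasing should not distort them.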